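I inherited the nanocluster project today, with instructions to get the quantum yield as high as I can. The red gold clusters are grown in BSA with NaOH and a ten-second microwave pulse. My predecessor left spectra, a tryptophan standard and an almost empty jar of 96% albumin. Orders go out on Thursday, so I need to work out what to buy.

The natural first move is to buy pure, defatted BSA and use it straight. Half of that is sound, because reaching ≥98% purity is my biggest gain. But stripping the fatty acids leaves slightly dimmer clusters, and easier unfolding buys me little when hot alkali opens up either form. If I add nothing, I want ≥98% that still carries its lipids.

Since I need the maximum, I will order ≥98% defatted plus palmitic acid. Six equivalents should lift that grade's yield by around a quarter. The mass is 6 × BSA mass × 256/66,400, or 0.93 mg per 40 mg, delivered in ethanol before or right after synthesis.

This may not transfer across suppliers, so I will split one fresh preparation into 0, 1, 2 and 6 equivalents with matched ethanol. Brightness drifts, so I will refrigerate them and read them all on day four against tryptophan, exciting at 280 nm and integrating only the clusters' red band. I have no grounds to expect more from higher doses or from supplementing ordinary BSA.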